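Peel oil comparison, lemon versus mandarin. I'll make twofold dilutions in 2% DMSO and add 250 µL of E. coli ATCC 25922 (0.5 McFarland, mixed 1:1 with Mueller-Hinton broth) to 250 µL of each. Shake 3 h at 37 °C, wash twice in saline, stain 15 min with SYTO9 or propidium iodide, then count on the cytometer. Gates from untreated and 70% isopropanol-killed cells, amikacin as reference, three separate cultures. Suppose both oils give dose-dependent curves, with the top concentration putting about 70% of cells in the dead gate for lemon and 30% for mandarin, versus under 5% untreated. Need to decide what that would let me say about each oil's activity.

Propidium iodide reports dye reaching nucleic acids through a damaged membrane. SYTO9 alone enters both intact and damaged cells, so the dead fraction should come from propidium iodide. Citrus terpenes act largely on membranes, making this a suitable readout.

DMSO could itself increase permeability, but its final concentration is only 1%, which E. coli tolerates well, and it is washed away before staining. It is also constant across the dilutions. If the oils were inactive, both curves would lie flat near the untreated value. Solvent could not plausibly produce dose dependence or a 40-point gap, and a 1% DMSO tube would confirm the baseline.

Residual oil droplets could be counted as events, and lysed cells could disappear from the count. However, two washes remove most free oil, and droplets lack the nucleic acid that gives bright staining. Explaining the gap would require a large share of events to be spurious or lost in one oil only, which is unlikely. Cell-free oil blanks and total event counts would reveal it.

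The result would support saying that both oils damage E. coli membranes in a dose-dependent way, and that lemon is more active at the same top concentration under these conditions, permeabilising about 70% of recovered cells versus 30% in 3 h. Lemon reaches 50% within the tested range, whereas mandarin does not. Those percentages are not a potency ratio or an MIC, and a claim about log killing would need colony counts.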